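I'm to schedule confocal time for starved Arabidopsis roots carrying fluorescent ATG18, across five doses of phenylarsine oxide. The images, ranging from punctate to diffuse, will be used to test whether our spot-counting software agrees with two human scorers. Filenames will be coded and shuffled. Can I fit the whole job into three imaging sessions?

Scorer bias is the obvious objection, and the coded files dispose of it. What catches my eye is that spots stand in for molecules. A display that depends on crowding overlooks whatever is present but spread out. With this inhibitor, ATG18 can look soluble while staying in the membrane fraction. If I were naming the blocked step, I could land too early, and would need fractionation plus a separate ATG8 lipidation measurement.

But that error needs an inference from picture to biology, and I'm comparing two ways of counting the same picture. Hidden membrane-bound protein may well be there, equally hidden from people and program.

I'll book the three sessions, cover all five doses in each with fixed acquisition settings, and compare automated and manual counts image by image.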